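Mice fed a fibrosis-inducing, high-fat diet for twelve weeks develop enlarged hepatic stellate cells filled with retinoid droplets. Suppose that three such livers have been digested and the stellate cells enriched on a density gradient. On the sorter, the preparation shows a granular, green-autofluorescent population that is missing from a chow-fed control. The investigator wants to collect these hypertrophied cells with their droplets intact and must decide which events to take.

Collect the green-bright cells with medium side scatter, and exclude those above them. Although droplets scatter light, the most granular events mostly emerge opaque, with fluorescence spread throughout the cytoplasm, so they still pass a fluorescence purity check. Plot side scatter linearly, preferably from the 561 nm laser, because a logarithmic axis compresses the bands. Test-sort both bands, inspect them by phase contrast and fluorescence, and set the ceiling where opaque cells begin to dominate. Expect only about half of the collected cells to be intact, and check each preparation, since they vary widely.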